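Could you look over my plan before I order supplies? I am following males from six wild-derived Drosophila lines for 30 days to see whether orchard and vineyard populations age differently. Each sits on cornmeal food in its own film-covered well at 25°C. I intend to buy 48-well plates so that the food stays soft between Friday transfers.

Order 96-well plates and replace them every Monday, Wednesday and Friday for all six lines. Sealed wells tend to collect condensation, which appears more dangerous than drying food. Some lines tolerate a week of this while others die early, so you could mistake accidents for a population difference in ageing. Bigger wells offer no rescue and may worsen late survival.

Use about 170 µL of food, cooled and surface-dried before sealing. If time is tight, run fewer plates. Water's role remains unconfirmed, so log droplets and stuck flies whenever you transfer.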